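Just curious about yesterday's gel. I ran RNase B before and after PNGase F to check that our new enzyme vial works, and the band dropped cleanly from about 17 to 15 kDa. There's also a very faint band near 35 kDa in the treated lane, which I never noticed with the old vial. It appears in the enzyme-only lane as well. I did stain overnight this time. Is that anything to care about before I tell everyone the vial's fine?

No, the vial's fine. The faint band is almost certainly PNGase F itself, which runs at about 35 kDa. Its presence in the enzyme-only lane shows that it comes from the enzyme preparation, and the clean shift from 17 to 15 kDa is just what you expect when RNase B loses its glycan.

Overnight staining probably brought up a band that was too faint to notice before, though the new vial may also contain a little more enzyme protein. Go ahead and tell everyone it works, and mention the band so that nobody mistakes it for a product in their own digest.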